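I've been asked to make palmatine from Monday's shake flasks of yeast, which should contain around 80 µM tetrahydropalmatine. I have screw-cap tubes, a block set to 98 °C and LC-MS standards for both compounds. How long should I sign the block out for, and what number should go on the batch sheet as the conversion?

An afternoon won't do. Most tetrahydropalmatine will be gone by hour 4, but stopping there would forfeit about three quarters of the palmatine I could have at hour 36.

I'll measure both compounds before heating, because palmatine already present mustn't count. My yield is the molar rise in palmatine divided by starting tetrahydropalmatine. Broths give anywhere from about a third to 80%, so I can't borrow a figure. I'll book two days, expect to need about 36 hours, and finish when samples twelve hours apart show no rise beyond replicate scatter.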